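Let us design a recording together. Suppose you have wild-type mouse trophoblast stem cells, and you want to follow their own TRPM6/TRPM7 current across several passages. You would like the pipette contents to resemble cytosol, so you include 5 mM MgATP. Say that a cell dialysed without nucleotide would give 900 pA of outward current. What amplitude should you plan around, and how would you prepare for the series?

Plan around 270 pA. You might have answered 900, since TRPM6/TRPM7 heteromers overexpressed in HEK 293 cells are insensitive to MgATP. Carry that assumption into these stem cells and you overestimate about threefold. Their TRPM6 gives only partial protection: half the current goes at roughly 3.2 mM, against 1.5 mM without TRPM6. Overexpression might explain the discrepancy, but cell type and species differ too.

Now write down the working rule. Divide the millimolar MgATP by 3.2, raise that to the power 1.8, add one, and take the reciprocal. Assuming that saturation blocks everything, you keep about 70% at 2 mM and 30% at 5 mM.

Next, test the rule where it applies, in 120 mM Cs-glutamate, 8 mM NaCl, 10 mM HEPES and 2.7 mM EDTA, pH 7.2. Calculate MgATP with WebMaxC, alternate cells between 0 and 5 mM, and measure at +80 mV after 400 seconds. A ratio far from 0.3 calls for your own titration curve. Then let recordings in your final solution decide how many cells each passage needs.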